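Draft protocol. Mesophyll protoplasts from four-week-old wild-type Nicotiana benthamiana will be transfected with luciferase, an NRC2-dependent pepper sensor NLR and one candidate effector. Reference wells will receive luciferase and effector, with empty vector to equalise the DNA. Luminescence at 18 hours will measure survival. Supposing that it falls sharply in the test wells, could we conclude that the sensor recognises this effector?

Comments. Not yet. Only the test wells join signalling components from two species, and such hybrid pathways can run without their normal trigger. If the pepper sensor sets off the cells' own NRC helpers, luminescence will fall, and an irrelevant effector will get the credit.

Transferred sensors can activate N. benthamiana NRCs without effector in leaves, sometimes despite a weaker promoter. I suspect the same risk in protoplasts, so amend the draft:

1. Transfect sensor and luciferase into wild-type and nrc2/3/4 cells, against luciferase-only wells. Signal loss only in wild type implicates resident helpers.
2. In that event, use knockout cells. Find a pepper helper, trying NRC2 first, that preserves the signal with and without the sensor.
3. Verify that it works with a known compatible pair.
4. Co-deliver sensor, helper and effector, and require a fall relative to both sensor plus helper and effector plus helper.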